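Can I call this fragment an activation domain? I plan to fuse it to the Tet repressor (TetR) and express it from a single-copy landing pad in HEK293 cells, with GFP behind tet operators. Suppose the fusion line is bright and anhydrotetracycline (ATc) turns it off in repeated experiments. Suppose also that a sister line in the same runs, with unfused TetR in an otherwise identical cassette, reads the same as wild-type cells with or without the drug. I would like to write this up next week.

Yes. An ATc-repressible signal misleads when TetR gives signal without any domain attached. That happens in Plasmodium berghei blood stages, where TetR alone can be about as bright as a repressible fusion. Your sister line, however, has unfused TetR in the same cassette and cells, and it sits at wild-type background. Whatever produces the parasite's baseline is producing none in your assay, so the usual reading holds. Report the fragment as an activation domain in this system, show the fluorescence with and without ATc, and write it up as planned.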